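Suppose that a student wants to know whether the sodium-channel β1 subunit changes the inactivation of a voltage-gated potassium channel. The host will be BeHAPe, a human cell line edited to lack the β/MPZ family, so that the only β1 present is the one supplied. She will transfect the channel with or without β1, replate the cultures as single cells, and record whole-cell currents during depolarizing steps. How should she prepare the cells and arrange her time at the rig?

The preparation depends above all on the liquid in which the cells are suspended. Routine protocols call for fresh medium, but BeHAPe cells respond to it by forming blebs, rounded bulges of membrane that can obstruct a gigaohm seal and leave the cells unusable. In conditioned medium, taken from an earlier culture of the line, their surfaces stay smooth. Restoring a β subunit does not reliably remove the susceptibility, which probably stems from an off-target change, so both transfection groups need the same care.

The medium takes more than a week to make and must be started first. Grow BeHAPe cells in a 100 mm dish in IMDM with 10% fetal calf serum until they are confluent. Leave them in culture for a further week, collect the medium, pass it through a 0.22 µm filter, and keep it at 4 °C.

The remaining handling can follow this routine. At 24 hours after transfection, lift diploid cells with Versene, an EDTA solution. Wash them in conditioned medium, resuspend them in conditioned medium, and immediately pass them through a 10 µm nylon mesh. Complete the dispersal with a few soft strokes of the pipette, since shear probably promotes blebbing too. Plate single cells on 35 mm dishes, again in conditioned medium, and record 12–24 hours later. Transfer one dish at a time to bath solution, and aim to finish it within 30 minutes.

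Examine the membranes before patching. If blebs persist, divide one culture between ordinary trituration and mesh with gentle pipetting. On the next day, score blebs without knowing the treatment and count gigaohm seals. Heavy blebbing in both groups calls for a new stock or another line.

Even well-prepared BeHAPe cells yield recordings slowly. The student should therefore start her conditioning dish now, transfect once its medium is in hand, and spread the comparison over several sessions.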